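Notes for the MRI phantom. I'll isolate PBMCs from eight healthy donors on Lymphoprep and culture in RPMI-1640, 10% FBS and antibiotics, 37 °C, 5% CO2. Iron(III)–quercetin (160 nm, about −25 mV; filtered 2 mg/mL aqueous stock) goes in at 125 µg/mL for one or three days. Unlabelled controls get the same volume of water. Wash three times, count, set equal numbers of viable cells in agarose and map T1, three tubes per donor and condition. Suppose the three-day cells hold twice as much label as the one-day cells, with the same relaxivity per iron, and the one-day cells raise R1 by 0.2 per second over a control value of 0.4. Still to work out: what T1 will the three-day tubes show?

I need to work in relaxation rates, because those add. The one-day label contributes 0.2 per second, so twice the iron at the same relaxivity and cell number contributes 0.4 per second.

I wonder whether three days with iron and quercetin could damage DNA through reactive oxygen species. That is chemically possible, but DNA breaks don't themselves alter water relaxation. The damage would have to make cells lose their iron or leave a substantial load of labelled dead cells. With washing, matched viable counts and the twofold content given, I see little room for that to move the result.

I also consider whether confinement inside cells could limit water access and make the extra iron less effective. That would appear as a lower relaxivity, and the relaxivity is stated to be unchanged. The background comes mostly from the agarose, so I expect the three-day control to stay near 0.4 per second.

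That gives me R1 = 0.4 + 0.4 = 0.8 per second, so the three-day tubes should show a T1 of about 1.25 s, compared with 1.67 s for the one-day tubes and 2.5 s for the controls.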